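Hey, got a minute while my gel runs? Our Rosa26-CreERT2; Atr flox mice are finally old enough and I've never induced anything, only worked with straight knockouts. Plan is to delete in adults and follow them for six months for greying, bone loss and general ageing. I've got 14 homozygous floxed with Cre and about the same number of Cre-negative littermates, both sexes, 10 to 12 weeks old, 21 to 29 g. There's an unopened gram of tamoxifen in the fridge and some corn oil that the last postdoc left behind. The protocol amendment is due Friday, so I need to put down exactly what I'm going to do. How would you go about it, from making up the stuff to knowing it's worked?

I'd give 75 mg/kg tamoxifen daily for five days to everyone, including the Cre-negatives, since tamoxifen itself affects bone. Start with two or three per genotype, because widespread Atr loss can injure the gut and marrow within the first two weeks. IP is usual, but pilot the same number subcutaneously too. When a mutation leaves p53 easily triggered, IP tamoxifen in oil can add gut injury that controls won't show. Whether that applies to Atr is uncertain, so use whichever route is better tolerated with comparable deletion.

1. Buy fresh corn oil, as old oil goes rancid. Warm the tamoxifen bottle before opening and weigh it in a hood, since it's a reproductive hazard and carcinogen.
2. Dissolve 400 mg in 20 mL, rocking in foil at 37 °C for several hours or overnight. Filter sterilise, aliquot and keep at 4 °C for the dosing week. Make a separate, smaller batch for the pilot.
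3. Warm and inject 3.75 µL/g, or 79 to 109 µL for your mice, using a 25 or 26 gauge needle and alternating sides. For subcutaneous doses, rotate sites over the back and check for leakage. Handle bedding as hazardous under local rules.
4. Provide wet mash, and weigh daily for three weeks, then weekly. Agree endpoints with your vet, typically pausing doses at 15% weight loss and euthanising at 20%, or sooner for persistent hunching, diarrhoea or pallor.
5. About a week after the last dose, compare floxed and deleted alleles in ear biopsies by PCR. Cull two pilot mice per genotype and route for qPCR of the remaining floxed allele in gut, marrow, skin and bone. Start the rest once deletion is good and the remaining pilot animals have recovered.
6. Take baseline and monthly coat photographs, and assess bone by microCT, accounting for sex. Expect greying over the first few months.
7. Recheck deletion at the end. Unrecombined cells repopulate proliferating tissues in this model, so low late deletion doesn't mean induction failed.

Write in both injection routes, gavage as an alternative, a range of 40 to 100 mg/kg, optional rest days and a second course. Also request extra pilot animals to preserve your fourteen, and a tamoxifen-treated Cre-positive group without floxed alleles to control for Cre toxicity.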